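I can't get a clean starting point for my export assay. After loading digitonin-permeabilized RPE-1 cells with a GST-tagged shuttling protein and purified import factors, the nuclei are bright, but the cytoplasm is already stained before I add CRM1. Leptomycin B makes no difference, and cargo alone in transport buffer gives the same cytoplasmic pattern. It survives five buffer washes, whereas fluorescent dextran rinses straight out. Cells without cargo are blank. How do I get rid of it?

Your cargo is most likely sticking to cytoplasmic structures, so first try 0.01% Triton X-100 in the loading and export mixes. Staining without factors, unaffected by leptomycin B, argues against premature export, and the dextran shows your washes work. I'd consider three causes, in this order:

- Nonspecific adsorption is easier to prevent than reverse, and trace Triton can suppress it while leaving nuclei sealed. Dilute accurately from an intermediate stock, because higher doses open the envelope. As a fallback, block permeabilized cells with 10 mg/mL BSA for ten minutes and keep it present during loading. Also try three- to tenfold less cargo.
- Aggregates or GST dimerization can make weak binding persistent. Spin the cargo at 100,000 g for 20 minutes or gel filter it, especially if staining is punctate. If the tag is responsible, cleave it, or substitute MBP to keep the cargo large.
- The shuttling protein may have a real cytoplasmic partner, particularly if the pattern follows filaments or organelles. Remove that binding region while keeping both transport signals.

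To distinguish these, use your cargo-only condition to compare untreated, Triton-treated, BSA-blocked and freshly spun samples alongside identically labelled GST. If you use a chemical dye, also try lighter labelling with a more hydrophilic one.

Triton tolerance may vary between cell lines, so check that your nuclei exclude 70 kDa dextran throughout the assay and retain cargo without export factors. If they leak, lower the Triton or use BSA.

For residual staining, try a brief wash with an extra 150 mM potassium acetate after loading, then confirm that nuclei still exclude the dextran and support export. Failing that, measure loss of nuclear fluorescence in confocal sections against a matched control without CRM1, which tolerates a stable cytoplasmic background.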